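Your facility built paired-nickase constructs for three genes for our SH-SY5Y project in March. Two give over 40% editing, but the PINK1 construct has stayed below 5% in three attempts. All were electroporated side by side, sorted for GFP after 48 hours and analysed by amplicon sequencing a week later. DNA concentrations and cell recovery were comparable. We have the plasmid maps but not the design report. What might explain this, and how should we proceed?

The likeliest explanation is one guide that barely nicks, since paired nicking needs both to work. Your two successful constructs make delivery an unlikely cause. We would check these possibilities in order:

1. One guide is inactive or mismatched. Compare both spacers and PAMs with your unedited amplicon reads for SH-SY5Y variants, then test each guide with other partners using the same nickase. Replace any that fails in all its pairs. Poor cutting with a Cas9 nuclease is not enough to reject a guide, as it may still work with D10A and a strong partner.
2. The pair has unfavourable geometry. Align the spacers from your maps to PINK1. They should bind opposite strands with PAMs facing outwards and nicks ideally 40 to 70 bp apart, although up to about 100 bp can work. Otherwise, redesign the pair.
3. The plasmid has lost a guide cassette. Repeated U6 promoters can recombine while GFP remains intact. Whole-plasmid sequencing will show whether you need a fresh clone.
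4. The assay misses edits. Paired nicks can produce large indels, so keep primers well clear of both sites, widen the analysis window and inspect discarded reads.

Start with the alignments and plasmid sequencing, which need no cell work, and ask us for the design report. Meanwhile, order two new pairs in an early shared coding exon, preferably outside the GC-rich first exon, and test them beside a successful construct.

If those also fail, use a good single guide with high-fidelity Cas9 as a ribonucleoprotein, and check its top predicted off-target sites.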